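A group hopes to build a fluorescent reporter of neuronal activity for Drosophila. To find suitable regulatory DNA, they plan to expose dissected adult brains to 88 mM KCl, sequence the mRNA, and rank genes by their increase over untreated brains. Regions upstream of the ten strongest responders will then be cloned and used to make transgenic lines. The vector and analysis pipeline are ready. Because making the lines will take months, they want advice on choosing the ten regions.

The chosen regions depend on a ranking, and that ranking depends on when the brains are lysed. Write a gene's abundance at time t approximately as B + S(t) + A(t), where B is baseline, S is the stress contribution and A is the activity contribution. Relative to fresh tissue, its fold change is then 1 + [S(t) + A(t)]/B.

This ratio identifies activity genes only once A outweighs S. Optogenetic or thermogenetic firing builds A within an hour, but KCl builds it more slowly. A conventional 60-minute harvest therefore favors heat-shock and similar genes, and could yield a stress reporter.

It follows that the group should hold the brains in KCl for about 90 minutes and lyse immediately. They should rank against time-matched saline, keeping fresh brains to reveal incubation effects. Matching helps account for S, but cannot supply an A that has yet to accumulate.

Support for the exact time is thin, so a 60, 90 and 120 minute pilot is worthwhile. Before cloning, they should confirm candidates with a second stimulus, since many hits are stimulus-specific.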